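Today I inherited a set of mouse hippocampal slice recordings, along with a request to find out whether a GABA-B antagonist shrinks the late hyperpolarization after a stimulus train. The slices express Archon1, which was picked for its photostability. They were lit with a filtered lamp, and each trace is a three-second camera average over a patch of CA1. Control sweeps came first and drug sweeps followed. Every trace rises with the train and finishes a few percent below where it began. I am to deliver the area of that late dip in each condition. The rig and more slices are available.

Each of these traces sums the light from everything that fluoresces in the patch. A lamp excites Archon1 weakly, so background may contribute much of it. The indicator's reputation was earned in single cells under a strong red laser and does not predict this baseline. I should expect a dim recording that loses several percent in three seconds, more than ArcLightD or chi-VSFP might. That could be my entire dip. If fading slows during the session, it could also imitate a drug effect.

So I need to do the following before integrating anything.

1. I will record unstimulated sweeps in every field, in both control and drug, with the same illumination and duration as the stimulated sweeps.
2. On the unfiltered traces, I will calculate percentage loss as 100 × (F_start − F_end) / F_start. I will also report resting brightness and absolute loss, since dimness alone can inflate a percentage.
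3. I will image unlabeled slices through the same filters to estimate the background's brightness and drift. Fading autofluorescence is a plausible cause, but it is unproven.
4. I will calculate (F_stimulated − F_unstimulated) / F_rest. For old files without matching sweeps, I can subtract an exponential fitted outside the response. I must exclude the tail generously, because population signals take over a hundred milliseconds to fall to about a third of peak. The suspected dip must stay out of the fit too, which may leave too little baseline and force me to record again.
5. I will apply the same correction to an independent unstimulated sweep and check that it comes out flat.

Only a dip larger than that residual goes into the drug comparison. The evidence for the expected drift is thin, so my own unstimulated sweeps will decide its size.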